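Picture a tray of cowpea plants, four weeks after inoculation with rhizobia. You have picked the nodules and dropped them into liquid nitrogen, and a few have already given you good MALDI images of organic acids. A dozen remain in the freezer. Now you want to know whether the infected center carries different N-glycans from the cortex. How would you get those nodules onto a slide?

These images show only glycans that an enzyme can release from proteins still in the section. Unfixed cryosections can give nothing, probably because their glycoproteins wash away or stay inaccessible. So fix your intact nodules in 10% formalin for 24 hours and embed them in paraffin. Section, dewax, rehydrate and steam for 30 minutes in citraconic buffer near pH 3. Then dry without a water exchange, because your enzyme, PNGase H+, needs acid. The evidence is thin and laboratories report mixed results, so confirm glycan signal on one section first.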